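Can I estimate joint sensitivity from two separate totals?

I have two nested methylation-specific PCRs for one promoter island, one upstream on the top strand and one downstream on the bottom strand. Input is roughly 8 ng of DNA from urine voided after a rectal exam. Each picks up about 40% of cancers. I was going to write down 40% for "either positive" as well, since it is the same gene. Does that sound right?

Best answer: People usually carry over the better assay's figure because methylation spans the island, but that assumes both reactions receive tumor template. With so little fragmented DNA, each region and strand drops out largely separately, so the assays often catch different men. Neither nesting nor the exam eliminates this.

Start from independence: 0.40 + 0.40 − 0.40 × 0.40 = 0.64. Keep about 70% of that gain over your better assay, and write down roughly 57%. Do likewise with your false-positive rates, which also build up. That 70% is tentative and varies between pairs, so pilot both on patient specimens.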